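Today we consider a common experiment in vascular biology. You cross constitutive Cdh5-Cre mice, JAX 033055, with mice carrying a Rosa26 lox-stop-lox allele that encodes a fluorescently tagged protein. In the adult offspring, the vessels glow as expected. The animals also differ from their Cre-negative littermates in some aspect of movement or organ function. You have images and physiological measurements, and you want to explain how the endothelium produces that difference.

First you must establish which cells you changed. Glowing vessels show that Cre reached its intended target, but this strain also recombines nearly all sensory neurons in the lumbar dorsal root and nodose ganglia. Sympathetic stellate neurons and cardiac myocytes are spared, so inspecting those alone would falsely reassure you.

The promoter is probably active briefly in the embryonic sensory lineage. Because excision cannot be undone, adult neurons can express your protein without expressing Cdh5. Those neurons inform movement and organ reflexes, and your Cre-negative controls cannot separate their contribution from that of vessels.

Here is the procedure. First, assume the sensory neurons are recombined.

Second, section dorsal root ganglia from several untreated adults, together with the ganglia serving your organ. Keep sensory and sympathetic samples separate.

Third, stain for NeuN and an endothelial marker, and calculate the proportion of neurons carrying the tag. Look for large, round cell bodies. Neighboring vessels are your positive control, and reporter-negative littermates define autofluorescence.

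Fourth, recognize vessels by marker staining and tubular shape. Fluorescent area overstates vascular area in sensory ganglia, and axons may resemble fine vessels.

Fifth, choose a driver that spares the neurons. Tie2-Cre, JAX 008863, spares dorsal root ganglion neurons, though it too targets blood lineages. Adult induction of Cdh5-CreERT2 should also serve, once verified.

Sixth, and most important, repeat the experiment with the same allele and that second driver, confirming endothelial activity in both crosses. If the phenotype appears only when neurons are recombined, neurons are implicated, although endothelium may still play a part.

The evidence covers just one strain and one allele, and the embryonic timing is an inference. Other Cdh5 drivers and less easily recombined alleles may differ, while glia and other sensory ganglia remain uncertain. That is why you examine your own cross.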